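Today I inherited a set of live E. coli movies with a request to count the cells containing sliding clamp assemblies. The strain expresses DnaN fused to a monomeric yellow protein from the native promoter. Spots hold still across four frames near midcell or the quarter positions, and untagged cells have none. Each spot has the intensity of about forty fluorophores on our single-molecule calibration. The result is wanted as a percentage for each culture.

Could the tag alone account for these? That worry applies to faint foci near single-molecule brightness, where unfused fluorophore can seem immobile in around 30% of cells and a promoter-matched control is essential. Labs vary on this, so faint spots need a local check.

These spots, however, each contain about forty fluorophores. A stray free molecule cannot supply that much light, so I can read them as assemblies. I'll apply one intensity threshold throughout, count cells with at least one persistent spot, divide by cells examined, and report each culture's percentage.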